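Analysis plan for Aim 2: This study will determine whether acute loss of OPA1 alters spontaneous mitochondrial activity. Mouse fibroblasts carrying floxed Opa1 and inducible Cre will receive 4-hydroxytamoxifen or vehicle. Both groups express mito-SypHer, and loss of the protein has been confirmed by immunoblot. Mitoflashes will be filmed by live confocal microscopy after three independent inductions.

We will analyze two endpoints separately: depolarizations per cell per minute, and the proportion accompanied by a flash. Flash counts alone are insufficient because deletion could remove the pH response to depolarization without making depolarizations rarer.

TMRM and SypHer will be captured simultaneously every second. Events will be defined solely by sudden, reversible TMRM decreases, then classed as flash-positive if local SypHer rises above noise within one frame of onset. Because published findings vary, we will first confirm that roughly 90% or more of events in vehicle-treated cells are flash-positive.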